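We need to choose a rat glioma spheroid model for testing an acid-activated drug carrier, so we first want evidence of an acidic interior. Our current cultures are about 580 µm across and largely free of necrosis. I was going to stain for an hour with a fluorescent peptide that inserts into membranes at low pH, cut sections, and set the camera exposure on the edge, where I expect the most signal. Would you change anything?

Extend the staining to 24 hours, using 2 µM pH-low insertion peptide (pHLIP) variant 3, and set the exposure on the center. An hour may mainly reveal where peptide arrives first. Given a day, an acidic core should become far brighter than the edge, most likely because peptide that inserts there stays and builds up. Exposing for the edge could saturate the region you need.

Give sister spheroids K-pHLIP, which lacks acid-driven insertion. Wash both sets, fix with 4% paraformaldehyde, and take 5 µm cryosections at the widest point. After removing background, average the fluorescence in 20 µm depth bands.

Moving inward, you should meet a moderate rim with either peptide, a low stretch near 50-100 µm, and then a large rise with pHLIP only. Accept the model on that last feature, since rim staining does not demonstrate acidity.

Applying this to glioma extrapolates from one colorectal line. Should the middle stay faint, change staining time and spheroid diameter separately to distinguish inadequate delivery from weak acidification. Whether the core reaches your carrier's activation pH requires a calibrated measurement.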